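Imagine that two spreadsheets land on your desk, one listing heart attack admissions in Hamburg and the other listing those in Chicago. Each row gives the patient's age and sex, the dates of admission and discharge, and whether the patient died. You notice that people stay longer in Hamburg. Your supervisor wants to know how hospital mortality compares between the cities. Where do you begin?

Most people would count only the first few days, to even out follow-up. That probably magnifies a hidden bias. Deaths cluster on arrival day, and someone dying in the emergency room is normally billed as an inpatient in Hamburg but may never reach your Chicago spreadsheet. Hamburg gets punished for counting more completely.

So, in both cities, strike out everyone whose stay began and ended on the same date, dead or alive. Divide the remaining deaths by the remaining cases, standardize for age and sex, and show the unrestricted comparison too, because you have sacrificed information about early care.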